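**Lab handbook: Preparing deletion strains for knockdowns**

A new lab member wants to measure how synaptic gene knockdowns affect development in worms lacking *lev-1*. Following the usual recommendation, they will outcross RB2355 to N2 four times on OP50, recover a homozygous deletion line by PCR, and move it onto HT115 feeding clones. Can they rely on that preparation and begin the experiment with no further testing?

No. The outcrossed line must pass a growth test on HT115. RB2355 also carries a mutation in the copper importer gene *chca-1*, which barely shows on OP50 but severely delays development on HT115, even without RNAi. Outcrossing can remove it, but neither the *lev-1* PCR nor healthy growth on OP50 tells you that it has.

1. Keep several genotyped lines, with and without the deletion, because they may inherit different backgrounds.
2. Seed assay plates with pure empty-vector HT115 and add bleached eggs. A lawn containing only 1% OP50 reduces the delay you need to detect.
3. Time each line to mid-L4 beside N2, on these plates and on OP50. Include the original RB2355 to show what failure looks like.
4. Include an independent *lev-1* null. It should grow normally, since losing *lev-1* does not cause the delay. A slow line without the deletion points to the second mutation.
5. Freeze a line that keeps the deletion and grows normally on pure HT115, and use it for all the knockdowns.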